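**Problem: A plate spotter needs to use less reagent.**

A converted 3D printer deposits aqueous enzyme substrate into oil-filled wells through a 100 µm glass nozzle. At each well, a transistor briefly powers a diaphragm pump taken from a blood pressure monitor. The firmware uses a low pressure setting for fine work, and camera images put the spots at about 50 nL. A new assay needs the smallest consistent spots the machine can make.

**Remedy:** Select full pump pressure and a 10 ms pulse. Reduce the time in 1–2 ms steps, imaging several spots at each, and keep the briefest pulse that fills every well consistently. Calculate volume from diameter as πd³/6.

**Reason:** The motor restarts at every well, and a hard start probably carries the pressure past the nozzle's capillary threshold sooner and more reproducibly. Gentle drive becomes reliable only with longer pulses, making the minimum spot about twice as large. That ratio rests on limited evidence, so verify your setting on a fresh row.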